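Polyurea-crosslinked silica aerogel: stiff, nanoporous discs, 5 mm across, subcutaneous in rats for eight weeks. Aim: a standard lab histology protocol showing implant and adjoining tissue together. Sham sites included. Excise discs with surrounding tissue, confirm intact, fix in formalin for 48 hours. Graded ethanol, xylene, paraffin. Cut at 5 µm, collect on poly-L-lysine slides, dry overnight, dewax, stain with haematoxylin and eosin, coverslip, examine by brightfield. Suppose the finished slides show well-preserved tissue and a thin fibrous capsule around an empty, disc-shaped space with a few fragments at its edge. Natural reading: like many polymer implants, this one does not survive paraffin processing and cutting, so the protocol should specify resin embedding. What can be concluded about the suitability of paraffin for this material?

The discs were intact at excision, so the empty space is not explained by resorption in the rat. Well-preserved tissue shows that processing suited the tissue, but sham sites contain no aerogel and cannot show how the material behaves or what it looks like on a slide.

Dissolution is the usual explanation for a missing polymer implant. However, silica and crosslinked polyurea form a covalent network that should not dissolve in ethanol or xylene, or melt in warm wax. Shattering at the blade is possible for a stiff material and would fit the fragments, but a highly porous solid infiltrated with wax may also cut acceptably.

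After cutting, tissue and implant face different odds. Tissue adheres well to poly-L-lysine, whereas a thin aerogel slice may be held mainly by wax and float away during dewaxing or staining. That would leave the same space and edge fragments, yet would call for better adhesion rather than a different embedding medium.

The two are also not equally visible. Aerogel may take up little haematoxylin or eosin, and once mountant fills its nanopores it may scatter almost no light. A retained slice could look empty by brightfield, with only its protein-soaked edge staining as apparent fragments.

The finished slides therefore cannot distinguish material destroyed by cutting from material washed off or present but unseen. Paraffin has not been shown to be unsuitable, and specifying resin would be premature.

The next step is to examine the existing spaces by phase contrast, then, if they are truly empty, follow a fresh section from block face and ribbon through dewaxing and staining. Resin is justified if the disc fails to yield a coherent section in wax; otherwise, paraffin should be retained and the contrast or adhesion corrected.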